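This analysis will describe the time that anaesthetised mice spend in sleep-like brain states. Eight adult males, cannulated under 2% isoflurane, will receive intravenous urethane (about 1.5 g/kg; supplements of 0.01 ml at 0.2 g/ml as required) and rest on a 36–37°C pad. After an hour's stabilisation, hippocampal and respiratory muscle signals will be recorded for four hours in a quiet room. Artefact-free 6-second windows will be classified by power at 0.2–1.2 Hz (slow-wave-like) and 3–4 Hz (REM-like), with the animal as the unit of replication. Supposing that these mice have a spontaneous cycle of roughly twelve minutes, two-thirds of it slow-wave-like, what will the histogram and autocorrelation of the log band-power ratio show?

If this gave a convincing but wrong answer, I would look first at the supplements, since clean signals and stable temperature cannot show whether dosing sets the rhythm. That would require anaesthesia to lighten and be restored about every twelve minutes, or twenty times per recording. Urethane lasts for many hours, however, and each supplement is only 2 mg, roughly 5% of the initial dose for a 25–30 g mouse. An occasional top-up might lengthen a slow-wave bout, but is very unlikely to generate the cycle.

The other candidate is breathing, which can entrain hippocampal activity near 3–4 Hz and would survive artefact rejection. To mislabel whole bouts, it would have to outweigh the large change in slow-wave power between states. It is more likely to shift the ratio modestly, and coherence with your respiratory channel will show its contribution.

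I would therefore expect a bimodal histogram. With slow-wave power as the numerator, about two-thirds of the windows (up to 2,400 per mouse) will form the higher mode and one-third the lower, REM-like mode, with transitions between them. Bouts of roughly eight and four minutes will give an autocorrelation that crosses zero near three minutes, has a broad negative trough around six, and peaks again near twelve, or 120 windows. Weaker peaks should follow near 24 and 36 minutes, fading as cycle length varies. Keep rejected windows as gaps so that these lags remain true to time.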